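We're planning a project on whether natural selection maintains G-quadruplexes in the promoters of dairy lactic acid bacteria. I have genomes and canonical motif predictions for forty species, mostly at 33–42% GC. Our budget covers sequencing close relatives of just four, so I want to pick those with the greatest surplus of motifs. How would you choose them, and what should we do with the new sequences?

The natural first move is to rank species against whole-genome shuffles, but that could spend your budget on the patchiest genomes. Long G-rich regions yield motifs by accident, and global shuffling removes those regions from the expectation. Most candidates picked that way are likely to fail a local test.

Build the ranking from 1,000 randomizations per species in which dinucleotides are preserved within successive 1-kb windows. Keep the windows in order and scan both strands consistently. Shortlist by p = (1 + randomizations reaching the observed total)/1,001, then sort by log2((observed + 0.5)/(randomized mean + 0.5)). Favor species whose surplus holds when repeated motifs count once. Since the window size is a judgment call, see how the order shifts at 200 bp, where some real signal may be absorbed.

After sequencing, align orthologous promoters. Ask whether guanine runs belonging to motifs remain unbroken more often than other guanine runs in those same promoters. You need that comparison because neither a surplus nor motifs shared between species establishes selection.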